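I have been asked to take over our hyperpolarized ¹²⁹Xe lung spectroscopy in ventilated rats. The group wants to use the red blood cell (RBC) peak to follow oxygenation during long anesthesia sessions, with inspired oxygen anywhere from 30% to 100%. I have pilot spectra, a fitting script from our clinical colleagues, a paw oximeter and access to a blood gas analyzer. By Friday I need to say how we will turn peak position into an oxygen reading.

My first thought was the human curve, where the shift rises with saturation and then has nowhere further to go. But in pigs the shift falls with oxygenation, and it appears to keep falling after arterial saturation, by about 2 ppm between 40% and 100% oxygen. Rats reportedly share that direction. The oximeter could therefore sit still while my peak moves.

So I need a rat calibration against arterial oxygen pressure (PaO₂). The pig evidence is thin, and its numbers won't transfer.

I'll use several oxygen levels in random order, hold inflation constant, wait about 20 minutes at each and measure PaO₂ just before scanning. Any gadolinium can wait. I'll fit in the time domain, with Lorentzian gas and RBC lines and a Voigt membrane line, starting from our averaged spectrum because human bounds could exclude the peak.

Then I'll regress shift on PaO₂, comparing a straight line with a − b × ln(PaO₂). A real response should change the RBC-membrane separation while the membrane stays put. If both peaks move equally, I'll suspect my gas reference.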